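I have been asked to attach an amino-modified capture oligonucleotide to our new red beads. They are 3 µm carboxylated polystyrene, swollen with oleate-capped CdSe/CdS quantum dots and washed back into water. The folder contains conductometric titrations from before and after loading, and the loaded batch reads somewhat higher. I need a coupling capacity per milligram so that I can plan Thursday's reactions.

My first instinct is to use the loaded batch's titration value. But these dots collect at the bead surface, where they probably block carboxyls, while their oleate seems to add groups that only protons reach. The total can rise while coupling falls to about a third. Borrowing the undyed stock's capacity would mislead me too.

That fraction rests on one bead system, so I will measure mine, running loaded and unloaded beads in triplicate with no-EDC and solvent-only controls.

I will activate 5 mg with excess EDC/sulfo-NHS in MES, pH 5, for an hour, then couple the cleavable amine N-APPA overnight in phosphate, pH 8. A higher dose will check saturation. After washing, I will cleave with 4 mM TCEP for 45 minutes, pellet, wash twice and read the pooled supernatants at 343 nm, free of bead scattering.

Capacity in nmol/mg is 10⁶AV/(8,000lm), using blank-corrected absorbance A, volume V in mL, path l in cm and mass m in mg. That gives me a ceiling, and I will optimize the bulkier oligonucleotide separately.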